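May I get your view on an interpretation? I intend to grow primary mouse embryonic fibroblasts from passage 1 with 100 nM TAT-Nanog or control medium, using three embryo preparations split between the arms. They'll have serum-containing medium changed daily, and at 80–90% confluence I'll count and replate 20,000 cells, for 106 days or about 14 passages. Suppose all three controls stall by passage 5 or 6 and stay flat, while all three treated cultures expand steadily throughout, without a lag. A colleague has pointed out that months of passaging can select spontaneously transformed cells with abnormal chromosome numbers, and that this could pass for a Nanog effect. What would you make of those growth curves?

Mouse embryonic fibroblasts in ordinary culture accumulate stress and usually senesce after a handful of passages, as your controls would have done. Spontaneous escape happens when a rare cell acquires a change, often loss of p53 or p19ARF function, and its descendants take over, frequently with abnormal chromosome numbers. Because that starts from very few cells, the curve typically slows, sits on a plateau for weeks, and then rises at a different time in each culture.

So does my worry fit your curves? To hide the plateau, variants would have to be abundant already by passage 5 or 6, in all three treated cultures. Yet each has a control from the same embryo preparation, so any pre-existing variants should have rescued the controls too. New variants would have to arise early in three out of three treated cultures and none of the controls, even over 106 days. The treated cells do go through more divisions and could pick up chromosome changes later, but those extra divisions come from having passed the barrier and cannot explain how they passed it.

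I would drop spontaneous transformation as the explanation. Steady growth without a lag, in every treated culture and no matched control, means that the TAT-Nanog treatment lets these fibroblasts bypass their usual senescence arrest and keep proliferating for at least the 14 or so passages you followed.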